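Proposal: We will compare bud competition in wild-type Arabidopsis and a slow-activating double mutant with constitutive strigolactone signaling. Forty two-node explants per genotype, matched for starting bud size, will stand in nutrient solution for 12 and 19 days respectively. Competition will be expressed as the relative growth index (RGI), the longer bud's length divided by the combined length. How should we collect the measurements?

Review: Unequal buds could give one a head start, but your size matching deals with that.

I am more concerned that you set a process going and leave it a long time to run. Differences that appear early can close while an experiment continues, and the final state keeps no record of them. Immunologists meet this in stimulated monkey blood cells: if they start trapping interferon inside the cells too late, a brief response has already passed and looks absent.

Here the passing event is one bud's lead. In some lines with constitutive strigolactone signaling and other genetic changes, the dominant branch stops and the suppressed bud catches up. RGI then falls toward 0.5, and you would report weak competition where it had been strong. The extra week leaves room for this, and doesn't guarantee a matched stage.

Two substantial branches indicate weak competition only if they grew at the same time. Please measure both buds daily, calling a bud active above about 2.5 mm/day, and calculate RGI only for explants with an active bud. For each explant, plot top against bottom length and join successive days. A diagonal path means simultaneous growth, a path along one axis means dominance, and a sharp turn from an axis toward the diagonal means sequential growth. Compare the frequencies of these patterns between genotypes before interpreting RGI.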